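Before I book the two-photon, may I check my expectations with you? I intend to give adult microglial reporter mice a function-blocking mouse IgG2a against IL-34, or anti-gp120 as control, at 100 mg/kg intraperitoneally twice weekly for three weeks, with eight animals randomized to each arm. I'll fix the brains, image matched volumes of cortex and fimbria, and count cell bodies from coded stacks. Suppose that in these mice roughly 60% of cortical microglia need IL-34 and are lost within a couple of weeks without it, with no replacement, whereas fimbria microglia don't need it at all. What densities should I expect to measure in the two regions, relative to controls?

I'm picturing a cortical microglial cell whose CSF1 receptors are continually fed IL-34 by nearby neurons. After the first injection, it notices nothing for some hours while antibody enters the blood and begins seeping into the brain. Does enough ever arrive to cut off its supply?

Only around 0.1% of circulating IgG typically reaches the brain, which could leave the cell adequately fed at an ordinary dose. But 100 mg/kg should give plasma levels of roughly 1 to 2 mg/mL, or around 10 μM. That puts roughly 10 nM around the cell. For a good blocker with nanomolar or better affinity, that should exceed both its binding constant and the likely free cytokine concentration. Exposure would probably need to be about tenfold lower, or the antibody unusually weak, for much of the dependent population to escape. Partial blockade is possible, but it isn't my expectation at this dose.

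Would the cell get a reprieve between injections? Mouse IgG2a lasts about a week in circulation and should provoke little anti-antibody response in mice, so dosing every three or four days sustains and builds exposure. Allowing a few days for brain levels to rise, the cell still faces more than the two weeks of deprivation needed to lose it. Under your assumption nothing replaces it, and fixation at the end of dosing leaves no time for recovery. Its neighbours may extend their processes into the vacant space, but that won't affect a cell body count.

A fimbria cell, meanwhile, carries on with its CSF1 supply, which this antibody leaves alone, and cells in the control mice have nothing for anti-gp120 to recognize.

I'd therefore expect cortical density at about 40% of control, perhaps slightly higher if a few dependent cells linger, and fimbria density at about 100% of control. I'd book the microscope.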